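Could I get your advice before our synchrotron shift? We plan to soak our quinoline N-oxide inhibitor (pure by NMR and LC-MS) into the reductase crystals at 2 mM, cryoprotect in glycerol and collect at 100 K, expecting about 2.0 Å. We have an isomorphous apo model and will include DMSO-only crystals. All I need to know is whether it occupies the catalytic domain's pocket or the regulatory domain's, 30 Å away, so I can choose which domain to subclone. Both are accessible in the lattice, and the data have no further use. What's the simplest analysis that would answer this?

Your two candidate sites are 30 Å apart, so the useful test of any complication is whether it could put density in the wrong pocket or erase it altogether.

The N-oxide deserves the first look, since electrons generated by the beam could cleave its N–O bond. That would matter if you wanted to establish the bound species or interpret contacts to the oxygen. At 100 K, though, the quinoline stays trapped where it bound, and losing one atom will not carry it to another domain. Reduction by the enzyme during the soak is a slightly different matter, because a product could then move. But sustained turnover needs an electron donor, and you describe none in the soak, so intact inhibitor at 2 mM should remain by far the dominant species.

Glycerol or DMSO could also sit in either pocket and resemble weak binding. Your DMSO-only crystals, cryoprotected the same way, account for that, and at about 2.0 Å a flat bicyclic ring is usually easy to distinguish from either. Soaking might shift the cell enough to make subtraction noisy, but the solvent control should share much of that change, and rigid-body refinement handles modest movement. With both pockets accessible, packing is unlikely to dictate the result.

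I would calculate an isomorphous difference Fourier map. Process the soaked and DMSO-only data with indexing consistent with the apo model, rigid-body refine that model against the control, and use its phases for an Fo(soak) minus Fo(DMSO) map. Then look in both pockets for a connected, roughly quinoline-sized positive feature at around three sigma, with a peak standing clearly above those elsewhere. Subclone the domain that contains it.

Provided the soak gives reasonable occupancy, I am confident this will settle your choice. You can stop at that map, without building the ligand, running a dose series or establishing whether the oxygen survived, because none of those would change which construct you make.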